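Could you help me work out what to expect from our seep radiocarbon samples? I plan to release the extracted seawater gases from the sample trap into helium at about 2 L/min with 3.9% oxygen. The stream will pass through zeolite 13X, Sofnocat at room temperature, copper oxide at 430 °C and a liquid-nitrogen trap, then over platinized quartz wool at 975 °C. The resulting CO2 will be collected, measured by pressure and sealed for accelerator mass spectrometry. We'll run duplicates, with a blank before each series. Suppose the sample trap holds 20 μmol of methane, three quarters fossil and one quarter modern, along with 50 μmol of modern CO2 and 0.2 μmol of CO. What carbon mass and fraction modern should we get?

Your methane passes two oxidizing beds ahead of the cold trap, so any that burned early would be frozen out as CO2 and lost. Methane is much harder to oxidize than the gases those beds are there to remove, however. Sofnocat converts CO at room temperature but leaves methane intact. Copper oxide at 430 °C attacks methane only slowly, and at 2 L/min the contact time in a typical bed is roughly a second or less, so the loss should be small. Any loss would also take fossil and modern methane almost equally, with the slight fractionation corrected by the usual carbon-13 normalization, so it would not change the fraction modern.

The 50 μmol of modern CO2 is taken up by the zeolite, backed by the liquid-nitrogen trap. The 0.2 μmol of CO becomes CO2 and is removed before the final furnace too. Methane is far too dilute to condense in that trap, so it travels on to the platinum at 975 °C and burns in a large excess of oxygen.

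You should therefore collect close to 20 μmol of CO2, or **about 240 μg of carbon, with a fraction modern of about 0.25**, taking the modern quarter as 1.0 and the fossil portion as zero. That is enough carbon for a good accelerator measurement, and your duplicates should agree closely.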